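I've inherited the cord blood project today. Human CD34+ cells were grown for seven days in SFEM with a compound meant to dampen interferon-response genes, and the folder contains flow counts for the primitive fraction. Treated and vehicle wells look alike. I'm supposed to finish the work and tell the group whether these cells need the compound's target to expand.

I can't call it dispensable yet. With mouse cells, albumin media promote differentiation and inflammatory cytokines and can hide this kind of dependence, even at higher doses. That isn't established for human cells, so I'll check. I'll split each cord between vehicle and compound in SFEM and a human-adapted polyvinyl alcohol (PVA) medium, confirming that cytokines are lower in PVA. Then I'll compare log(treated/vehicle) absolute stem cell counts within cords. A larger loss in PVA would show medium dependence, though I'd need free-drug measurements to exclude albumin binding.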